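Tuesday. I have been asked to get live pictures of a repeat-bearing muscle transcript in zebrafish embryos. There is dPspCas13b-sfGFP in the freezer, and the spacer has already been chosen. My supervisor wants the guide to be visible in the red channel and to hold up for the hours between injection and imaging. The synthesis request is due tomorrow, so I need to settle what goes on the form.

Most people would shield both ends, Cas9 style, and hang the dye wherever it is cheapest. But this protein needs to recognize the repeat at the guide's 3′ end, and Cy3 there can kill labeling. On the 5′ spacer end, Cy3 actually sharpens the signal. So I will write "5′ Cy3, repeat unmodified, 3′ hydroxyl" and confine any 2′-O-methyl phosphorothioate to the first three spacer nucleotides. Little is known about other repeat modifications, but I don't need them. I will check my design against plain and non-targeting guides, looking for green nuclear puncta.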